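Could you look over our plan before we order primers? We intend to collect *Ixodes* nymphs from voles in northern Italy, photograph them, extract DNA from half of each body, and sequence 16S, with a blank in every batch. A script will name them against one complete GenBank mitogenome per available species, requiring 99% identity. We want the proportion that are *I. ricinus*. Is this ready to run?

Each species in your script is defined by one record that someone else named. Wherever a lone standard defines a category, a mistake in its label is copied into every result, with nothing to contradict it. Raising the threshold can't help, because the wrongly named match may be exact.

Your voles may carry *I. acuminatus*. If your *I. ricinus* entry has that species' sequence, those nymphs will be counted as the major Lyme vector, while real *I. ricinus* may go unassigned. Your proportion would describe the wrong tick.

Such an entry exists. JN248424.2 is a complete mitogenome labelled *I. ricinus*, yet its 16S region matches *I. acuminatus* perfectly. So audit the references before running anything. List the ticks plausible on your voles, including synonyms, and collect several independent 16S sequences for each, sequencing identified vouchers where there are none. Trim them to your amplicon, build a bootstrapped maximum-likelihood tree, and set aside records that fall away from their own species. Choose your cutoff from the gap between verified within-species and between-species distances. Then test the script on known ticks left out of the database, and confirm survey names with morphology and COI.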